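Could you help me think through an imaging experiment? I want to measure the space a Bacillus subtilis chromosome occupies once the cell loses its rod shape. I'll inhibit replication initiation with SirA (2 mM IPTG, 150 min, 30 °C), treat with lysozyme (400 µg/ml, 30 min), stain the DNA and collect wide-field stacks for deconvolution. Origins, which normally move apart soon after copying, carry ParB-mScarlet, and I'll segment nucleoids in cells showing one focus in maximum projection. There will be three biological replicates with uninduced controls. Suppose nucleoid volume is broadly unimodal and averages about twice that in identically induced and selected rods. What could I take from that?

A twofold difference immediately raises the question of whether one focus means one chromosome equally well in both shapes. Rods lie flat, so separated origins usually remain distinct in projection. In a round cell, two origins can lie above one another and merge, so identical selection could admit more two-chromosome cells among the spheroids. To explain a doubling, however, nearly all selected spheroids would need two chromosomes. Prolonged SirA induction should leave many cells with one, and origins a micrometre or more apart would overlap only in a small minority of orientations, roughly a tenth or less. Substantial contamination would also tend to produce a second mode or shoulder. This error could raise the mean slightly, but is unlikely to explain it. Counting foci in the existing stacks would reduce it further.

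Optical error also fails to cancel exactly. A rod's nucleoid is close to the axial resolution limit, so blur remaining after deconvolution inflates its volume proportionally more than that of a larger object. This tends to understate expansion. Differences in staining or thresholding after wall removal could act in either direction. Doubling volume requires only about 26% more in each dimension, so boundary placement matters to the exact ratio, although a threshold scaled to each nucleoid's intensity removes most of the effect of brightness.

Finally, the spheroids have undergone digestion and may have swollen, diluting the cytoplasm that helps compact DNA. This is a plausible contributor to real expansion, and it limits attribution to shape alone. The rods should share the same osmoprotective medium and incubation time.

The reasonable conclusion is that a single chromosome occupies substantially more space after conversion to a spheroid, about twice as much by this measurement. That is consistent with release from cellular confinement. The factor remains approximate, and the experiment does not separate altered geometry from altered cell volume and crowding.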